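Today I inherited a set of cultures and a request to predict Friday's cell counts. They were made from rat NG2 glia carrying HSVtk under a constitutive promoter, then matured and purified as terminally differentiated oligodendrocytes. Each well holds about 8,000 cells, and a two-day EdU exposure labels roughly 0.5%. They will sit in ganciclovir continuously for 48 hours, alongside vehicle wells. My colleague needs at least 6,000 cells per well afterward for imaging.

I expect there to be enough. Ganciclovir mainly kills HSVtk cells that replicate their DNA, so I need to ask whether the dividing fraction could grow during treatment.

It can among NG2 glia in the brain, where survivors divide to replace lost neighbors and continuous high dosing can remove nearly all of them near the ventricle in two days. My cells are terminally differentiated, however. An empty space beside an oligodendrocyte will not send it back into cycle, so the simple calculation stands.

I multiply the starting count by the nondividing fraction and get 8,000 × 0.995 = 7,960 cells. Ordinary culture losses come on top of that, so on Friday I will compare with 0.995 times the vehicle count.

HSVtk results are mixed across labs, and I should check this one. I will count viable, myelin basic protein-positive cells in both conditions and include drug-treated cells lacking HSVtk. If there is a large shortfall, I will look at culture purity and at toxicity unrelated to division.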